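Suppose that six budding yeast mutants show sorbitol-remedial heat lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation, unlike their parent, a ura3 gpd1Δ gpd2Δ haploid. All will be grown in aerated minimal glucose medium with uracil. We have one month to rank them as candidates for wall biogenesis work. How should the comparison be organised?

Three readouts with one dependency can mislead together. Two antibodies, for instance, can both miss a protein in mouse tissue, possibly because its shape hides it from each. Here every readout depends on wall stress, which accumulated glycerol can generate by raising turgor, even against an apparently reinforced wall.

That explanation requires a source of glycerol. These cells lack both Gpd enzymes needed for its normal synthesis, and the medium supplies none. The phenotypes therefore already persist with synthesis blocked, and the usual treatment as wall candidates is reasonable.

Proceed directly to ranking. Grow three independent cultures of each mutant, include the parent on every plate and blot, and compare lysis, inhibitory caspofungin concentration and phosphorylated relative to total Mpk1. Take the most consistently affected mutants forward for wall analysis.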